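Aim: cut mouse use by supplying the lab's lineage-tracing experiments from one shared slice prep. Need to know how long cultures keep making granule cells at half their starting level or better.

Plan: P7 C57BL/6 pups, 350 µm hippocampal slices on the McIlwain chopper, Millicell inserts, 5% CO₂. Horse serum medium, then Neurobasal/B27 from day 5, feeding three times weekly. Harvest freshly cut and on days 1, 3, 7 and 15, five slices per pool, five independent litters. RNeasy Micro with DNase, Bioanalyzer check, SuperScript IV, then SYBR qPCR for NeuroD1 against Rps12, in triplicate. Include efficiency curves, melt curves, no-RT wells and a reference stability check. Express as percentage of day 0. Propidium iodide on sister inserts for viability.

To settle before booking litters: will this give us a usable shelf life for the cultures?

The number we want is a production rate, so let's see whether the measurement follows it. The qPCR itself looks well protected. DNase and no-RT wells cover genomic DNA, efficiency and melt curves cover amplification, and the stability check addresses drift in Rps12. Five independent litters give us a fair view of variation between preparations, while propidium iodide will flag substantial death.

Now, which cells supply the NeuroD1 RNA? It is high in late progenitors and immature granule neurons, which makes it an appealing marker. But it persists after their last division, and lower expression continues in older hippocampal neurons. At P7 the dentate is full of recently born granule cells, so our starting value includes a large stock made before slicing. If production stopped, those cells could keep the signal up for days. If production continued steadily, maturation of that large cohort could still pull the signal down.

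The denominator moves as well. We are extracting whole slices, in which neurons die after cutting and glia proliferate. Rps12 could be perfectly stable per cell while the dentate's share of the RNA changes. The medium switch on day 5 could also alter expression between our day 3 and day 7 samples. Neither viability staining nor cleaner PCR separates these effects from new neuron production. So the day NeuroD1 crosses fifty percent could fall on either side of the day we care about, and lineage tracing depends specifically on progenitors still dividing and yielding neurons.

I'm fairly confident the current plan risks giving us a precise but misleading shelf life, so I'd change the readout before booking litters. We give separate inserts a short EdU pulse on day 0 and at each planned age, chase each for the same period, roughly a week, and count cells positive for both EdU and Prox1 per dentate. The shelf life is then the latest pulse age that still yields at least half the starting count.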